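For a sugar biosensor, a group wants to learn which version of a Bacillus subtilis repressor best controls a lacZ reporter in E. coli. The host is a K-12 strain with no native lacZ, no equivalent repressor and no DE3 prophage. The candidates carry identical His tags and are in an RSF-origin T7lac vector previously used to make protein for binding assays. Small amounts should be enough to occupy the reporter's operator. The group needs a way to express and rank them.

The usual approach is to subclone every candidate, reasoning that a T7 promoter is useless without its polymerase. The flaw is that too little expression for purification can be plenty for regulation.

Start with where the protein comes from. At steady state, its abundance is roughly P = n × r × b / k, where n is plasmid copy number, r is transcription rate per copy, b is proteins made per transcript, and k is the rate constant for dilution and decay. Without T7 polymerase r is small, but it need not be zero. With large n, P can exceed the few hundred molecules typical of a scarce regulator.

Next, any transcription that LacI obstructs should increase with IPTG, making P adjustable. Host polymerase passing through the operator is a plausible source, although this is unproven. Neither the range nor the doses can be assumed for a new protein.

Finally, reporter output depends on both P and activity per molecule. Since b and k can differ between candidates, ranking activity requires measuring P and matching it. The procedure follows from this.

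1. Introduce the existing constructs and the empty vector into the sensor host.
2. Vary r by growing cells in 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM to probe the ceiling. Zero IPTG does not imply zero P.
3. Sample at a common density, such as OD600 0.6, so that growth states are comparable.
4. Estimate relative P as the anti-His immunoblot signal divided by total protein in the lane.
5. Select for each candidate the dose that gives a shared value of P. Leave unmatched candidates out of the ranking.
6. Assay β-galactosidase with and without the sugar, including empty vector at every selected dose.

Subcloning becomes worthwhile if P is undetectable or fixed, or if the sensor needs less repressor than uninduced cells already contain.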